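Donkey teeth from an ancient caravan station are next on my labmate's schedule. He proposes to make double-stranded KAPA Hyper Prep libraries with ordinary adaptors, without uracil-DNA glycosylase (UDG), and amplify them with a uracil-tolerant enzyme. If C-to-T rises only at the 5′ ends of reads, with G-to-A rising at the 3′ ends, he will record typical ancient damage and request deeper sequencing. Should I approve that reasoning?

These two curves arise from the same chemical change. Cytosines in the exposed ends of old DNA turn into uracils, which read as T. When end repair fills in opposite a 5′ overhang, it places A across from each uracil. Reads from the damaged strand therefore begin with excess C-to-T, and reads from its repaired partner finish with excess G-to-A.

A lack of 3′ C-to-T would mean something different in TACS-TOPO, a single-stranded protocol that should show that substitution at both ends. There, using a uracil adaptor and digesting dimers with UDG and the endonuclease APE 1 strips ancient libraries of their 3′ signal, while routine quality figures stay normal.

Your labmate's libraries will be double-stranded and will encounter none of that dimer-removal chemistry. KAPA Hyper Prep without UDG keeps the 3′ damage, and G-to-A is exactly how it should appear. He would have no reason to remake anything. Approve the plan, and send libraries with that pattern for deeper sequencing.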